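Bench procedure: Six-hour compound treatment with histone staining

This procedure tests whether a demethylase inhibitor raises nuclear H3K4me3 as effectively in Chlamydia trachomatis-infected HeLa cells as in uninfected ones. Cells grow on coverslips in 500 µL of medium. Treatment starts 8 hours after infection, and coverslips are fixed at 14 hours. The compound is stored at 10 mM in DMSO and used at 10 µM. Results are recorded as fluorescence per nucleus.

The natural first choice is to replace the medium with fresh medium containing compound or solvent, and that is appropriate here. Replacement causes trouble when the measurement is the hypermethylation of late infection, because refeeding at 24 hours diminishes that phenotype at 48 hours in treated and control wells alike. These coverslips are fixed at 14 hours, when infection-driven hypermethylation is still rare. There is essentially no such signal to lose, and an equally refreshed solvent control answers the question.

1. Seed twelve wells at the same density, then infect six and mock-infect six. This provides triplicates of compound and solvent in each background.
2. Shortly before treatment, add 4 µL of stock to 3,996 µL of prewarmed medium. Prepare a second tube with DMSO instead. Shared mixes give uniform doses and hold solvent at 0.1%.
3. At 8 hours, aspirate each well and add 500 µL from the appropriate tube. Work a few wells at a time so that the coverslips never dry.
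4. At 14 hours, fix the wells in the order in which they were treated, so that exposure times match.
5. Stain for H3K4me3, a chlamydial antigen, and DNA in one batch. Acquire images at constant settings to allow direct comparison of brightness.
6. Outline individual nuclei and remove any overlap with bacterial staining. Early inclusions are small, but their DNA can still distort a nuclear outline.
7. Record inclusion fluorescence in both infected groups, so that any action on the bacteria is recognized.
8. Average the nuclear intensities within each well, because cells sharing a coverslip are not independent replicates.
9. Divide the compound mean by the solvent mean separately for infected and mock cultures. Compare these ratios across independent repeats to decide whether infection changes the response to the inhibitor.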